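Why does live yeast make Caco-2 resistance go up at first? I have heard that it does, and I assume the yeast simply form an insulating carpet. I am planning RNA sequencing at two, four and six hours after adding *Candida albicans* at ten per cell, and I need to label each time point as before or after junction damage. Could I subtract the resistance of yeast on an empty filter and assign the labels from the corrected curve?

The rise is real and lasts about six hours. It occurs with *C. albicans*, *Nakaseomyces glabratus* and even harmless *Saccharomyces cerevisiae*. Your carpet is one possible explanation, but the epithelium might instead become less permeable to ions, and an empty filter would not capture that. Your subtraction therefore depends on a cause that has not been settled.

At your dose, junctions come apart while resistance is still climbing. Labels taken from that curve could put damaged cells into your undamaged reference group and distort the expression comparisons. Get the labels from sister inserts as follows.

1. Qualify the monolayers by resistance before inoculation. Alongside your main condition, set up yeast-free controls, a low dose and a harmless yeast, which will reveal any dependence on dose and species.

2. Fix a set at about two hours and look for breaks in ZO-1 staining. Blot membrane extracts for ZO-1 and occludin at two, four and six hours. This step matters most for you, because it covers your harvest times.

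3. On another set, add apical Lucifer Yellow at 1 mg/mL with the yeast. Measure basal fluorescence, F, from the outset for seven hours or more, exciting at 425 nm and collecting at 540 nm.

4. Compute 100 × (treated F(t) − F(0)) / (yeast-free F(t) − F(0)). Results consistently over 100 show increased leakage. Expect that only at around seven hours, and do not label an earlier sample undamaged because its flux looks normal.

5. Assay cell death in parallel, since dye also crosses where cells are dying.

Label a time point as after damage if its sister inserts show ZO-1 gaps or loss of membrane junction proteins. As that may already be true at two hours, add an RNA harvest just before inoculation to serve as your undamaged baseline.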